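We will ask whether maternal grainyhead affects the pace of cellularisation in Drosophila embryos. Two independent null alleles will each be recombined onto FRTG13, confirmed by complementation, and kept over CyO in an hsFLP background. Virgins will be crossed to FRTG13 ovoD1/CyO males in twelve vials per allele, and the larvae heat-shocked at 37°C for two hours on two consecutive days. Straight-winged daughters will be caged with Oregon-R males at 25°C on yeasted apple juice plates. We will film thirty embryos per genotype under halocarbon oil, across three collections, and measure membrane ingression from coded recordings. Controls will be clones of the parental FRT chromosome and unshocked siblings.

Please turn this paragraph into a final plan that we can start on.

Before spending months on stocks, it is worth asking which step has no substitute and has never been tested. Here it is obtaining live daughters with each null over ovoD1. Nothing in the design predicts trouble, but the little experimental evidence available suggests that the usual 2R ovoD1 chromosome gives essentially no survivors over grainyhead, possibly because the transgene damages that gene. You can check now by crossing your existing balanced alleles to it without heat shock. A third of the adults should be straight-winged if the combination is viable.

Expect them to be missing, and order FRTG13 ubi-GFP. Cross those males to hsFLP virgins carrying each confirmed recombinant or the parental FRT chromosome, keeping your two heat shocks. Mate straight-winged virgin daughters to Oregon-R males and select early embryos without fluorescence, since only homozygous clones leave GFP out of their eggs. Unshocked sisters should produce essentially none. Nonrecombinant germlines will supply most eggs, so collect generously, then film thirty selected embryos per genotype across three collections and measure ingression blind.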